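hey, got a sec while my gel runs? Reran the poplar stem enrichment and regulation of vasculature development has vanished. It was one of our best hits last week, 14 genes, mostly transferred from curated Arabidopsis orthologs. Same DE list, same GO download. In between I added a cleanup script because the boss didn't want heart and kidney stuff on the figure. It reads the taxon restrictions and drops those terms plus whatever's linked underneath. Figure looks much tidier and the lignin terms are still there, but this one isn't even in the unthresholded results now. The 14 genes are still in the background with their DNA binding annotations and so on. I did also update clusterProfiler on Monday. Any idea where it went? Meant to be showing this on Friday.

My bet is the cleanup script. In GO, vasculature development sits under the animal circulatory system, and if "whatever's linked underneath" includes regulates links, your term gets dropped along with it. Some terms curated for plant genes regulate, or sit beneath, terms defined around animals, so pruning downward deletes real plant biology.

The quickest check is to search for the term's ID in the script's drop list, then rerun with the cleanup off and everything else unchanged.

1. If it comes back, the script is responsible. Skipping regulates links may rescue this term, but can still lose others, such as epidermal cell fate specification under epidermis development. Build an allowed set upward instead: take terms with experimental support in any green plant, add plant-only terms, then add their is_a and part_of ancestors. Use the restrictions to flag conflicts for review, keeping real plant processes. Test "only in taxon" against poplar's whole lineage, so restrictions to plants or eukaryotes pass. Starting from your original annotations, replace predicted terms outside the set with their most specific allowed ancestors. A few animal ancestors will remain, which you can hide in the plot.
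2. If it stays missing, check the update. enrichGO uses GO.db rather than your downloaded ontology, so that may have changed on Monday too. Look up the ID there, and check that the term's background count lies within minGSSize and maxGSSize, normally 10 to 500, since terms outside those limits vanish even from unthresholded results. Adjust the limits, or use enricher with a term-to-gene table built from your download, including ancestor terms.

The genes keeping their DNA binding annotations fits the script removing a term while leaving the genes alone. Compare the full term lists before and after cleanup, because other plant terms may have gone too, and recalculate the adjusted p-values after fixing it.

Before Friday, look at the evidence behind the Arabidopsis annotations. The plant biology may well be sound even though the term is an awkward fit, and xylem development or xylem and phloem pattern formation may describe those genes better. If time runs out, show last week's analysis with the animal terms hidden by hand in the plot only, say so in the legend, and describe the 14 as putative vascular development regulators.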